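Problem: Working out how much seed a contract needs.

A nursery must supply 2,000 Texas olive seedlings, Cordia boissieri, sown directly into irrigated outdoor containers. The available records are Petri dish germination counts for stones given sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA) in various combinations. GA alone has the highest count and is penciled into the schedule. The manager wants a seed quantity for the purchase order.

Most people would first divide 2,000 by the best dish germination rate. That can leave the order several times too small, because GA alone may do no better than untreated seed in containers, while a combination that lagged in dishes does well. A safety margin will not correct the choice of treatment. Irrigation may leach GA from unscarified stones, and IBA powder may encourage mold only in constantly wet dishes, though neither explanation has been tested.

Get both the treatment and the rate from containers.

1. Take doses from the dish records. Read each combination separately, since a step that helps in one and hurts in another can average to nothing.
2. Prepare six groups of about 70 stones: untreated, acid, GA, IBA, acid plus GA, and all three.
3. For the full treatment, use 95% sulfuric acid for 120 minutes, with a fume hood and acid protection, then neutralize, wash and dry. Soak in 100 mg/L GA for 24 hours, drain and dry. Finish with 3% IBA powder. This order keeps acid from degrading the hormones and the soak from removing the powder.
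4. Sow in the usual mix, with the usual irrigation. Count for at least two months, as emergence takes roughly three times as long as dish germination.
5. Compare live seedlings per stone with a binomial model. If you include the dish counts, add a treatment-by-setting interaction. If nothing comes up, check viability.
6. Divide 2,000 by the best container proportion, using its lower confidence limit for a cautious order, and allow for later losses.

If sowing cannot wait, use the full treatment, expect roughly half the stones to give no seedling, and keep small comparison groups. The evidence for this recipe is narrow, and those groups will show whether it holds at your site.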